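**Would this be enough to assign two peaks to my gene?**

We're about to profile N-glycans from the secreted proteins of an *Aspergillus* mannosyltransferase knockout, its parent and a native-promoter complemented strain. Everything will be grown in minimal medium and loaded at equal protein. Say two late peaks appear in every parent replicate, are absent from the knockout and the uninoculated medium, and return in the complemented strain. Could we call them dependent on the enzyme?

Peaks like these arise when the growing fungus builds a glycan and attaches it to proteins that it secretes. A knockout can reveal a loss only under conditions where the parent makes that glycan.

That occasionally causes trouble when parent and mutant look identical. In *A. fumigatus* AfS35, for instance, neither shows Och1-dependent glycans in minimal medium, although the strains differ clearly in Sabouraud broth.

In your scenario, the parent makes both glycans in minimal medium and the difference is already visible, so the straightforward reading is right. The blank excludes the medium as their source, equal loading excludes a simple shortage of sample, and complementation links their disappearance to your gene. Their presence in the parent also shows that native expression is enough. You need neither rich broth nor an overexpressing strain for this claim.

Keep your medium, show the four traces on a common scale, and report both peaks as enzyme-dependent under the stated growth conditions.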